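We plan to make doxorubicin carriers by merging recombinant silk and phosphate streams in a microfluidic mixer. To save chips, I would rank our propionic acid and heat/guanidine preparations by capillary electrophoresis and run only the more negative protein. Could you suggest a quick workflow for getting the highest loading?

Run both through the chip, acid stock first. With ordinary bulk mixing, acid-purified MS2(9x) is less negative in solution yet makes more negative spheres that load about 70% more doxorubicin. That is known for one batch and may differ in your mixer, but it means electrophoresis could discard your better stock. Check for nucleic acid with a dye, since it also binds the drug. Soak 1 mg of each dialyzed product overnight in 1 ml of 25 µg/ml aqueous doxorubicin, and keep the clean stock whose spheres remove the most.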